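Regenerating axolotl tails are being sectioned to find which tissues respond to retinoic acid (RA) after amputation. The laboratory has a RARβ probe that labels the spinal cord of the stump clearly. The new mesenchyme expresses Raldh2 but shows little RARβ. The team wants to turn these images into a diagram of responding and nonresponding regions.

As a rough model, write the staining for one gene in one tissue as:

signal = probe efficiency × (baseline expression + local sensitivity × RA activity).

The stained stump shows that probe efficiency exceeds zero. It supplies no value for sensitivity in mesenchyme, so faint mesenchyme cannot establish low activity. The late chick tailbud illustrates this: RARβ, with its DR5 element, misses activity that Crabp2, with DR1/DR2 elements, reveals.

Now block signalling. Ideally only the last term shrinks, so a fall in staining implies that both local sensitivity and activity were present. Adding RA would show only that the gene can respond.

This gives the procedure. Prepare probes for candidate targets with different response elements, including axolotl Crabp2 and RARβ. Treat matched regenerates with receptor antagonists, a synthesis inhibitor or vehicle, piloting doses that leave the tissue healthy. Develop the stains together, and build the diagram from targets whose mesenchymal signal falls under inhibition.

Chick behaviour does not guarantee that Crabp2 will pass. If nothing does, label the region unresolved.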